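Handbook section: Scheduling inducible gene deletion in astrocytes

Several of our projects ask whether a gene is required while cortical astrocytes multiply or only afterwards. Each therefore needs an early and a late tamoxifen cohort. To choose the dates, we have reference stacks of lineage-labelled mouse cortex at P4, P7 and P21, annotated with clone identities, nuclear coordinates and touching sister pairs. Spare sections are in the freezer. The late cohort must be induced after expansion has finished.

1. Stain the spare sections for Ki67 and calculate 100 × positive labelled astrocytes / labelled astrocytes scored, per animal. This measures cycling directly and should determine the schedule.
2. Keep the touching-pair annotations out of that decision. Expect about one cell in five to be paired at all three ages, because sisters separate more slowly as division declines. Reading pairs as births would suggest that expansion continues undiminished at P21 and would needlessly delay induction.
3. Count cells per clone as a cross-check. Size should rise between P4 and P7 and change little afterwards.
4. Give pilot animals EdU 24 hours before fixation at the proposed late date. Scarce incorporation confirms that date, however many pairs remain. P21 should qualify.
5. Time the early cohort so that deletion takes effect within the first week, while clones are still growing.
6. Repeat the marker checks in each new line. Persistent pairing is inferred from a small amount of fixed material, and a mutation could alter either movement or division.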